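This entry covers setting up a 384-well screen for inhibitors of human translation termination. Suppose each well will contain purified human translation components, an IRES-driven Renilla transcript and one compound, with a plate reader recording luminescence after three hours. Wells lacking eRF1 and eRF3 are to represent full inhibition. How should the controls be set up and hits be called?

Blot the control reactions for product size, alongside reading their luminescence, before setting any hit threshold. Over hours in a purified human system, the absence of eRF1 and eRF3 reduces Renilla activity only slightly, although some of the protein moves into slower bands that withstand RNase. A plate reader can therefore pass over a real termination defect. Findings vary between labs, so run this pilot with the screen's own reporter, incubation time and magnesium level.

1. Fill wells with complete mixture, mixture without the two release factors, and mixture without eEF2. The third group shows the signal when synthesis really fails.

2. Use an N-terminally tagged reporter, and take material for both luminescence and a Western blot from each group. Pool wells or enlarge the reactions if needed, because the upper bands can be very faint.

3. Count the codons from the normal stop to the next in-frame stop and to the transcript end. Multiply by 0.11 kDa and select a gel that separates products of those sizes.

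4. Incubate part of each sample with 0.1 μg/μl RNase A for 15 minutes at 32 °C. Load it next to undigested sample on a neutral-pH gel so that peptidyl-tRNA survives the run. Loss of a shift identifies peptidyl-tRNA, and persistence suggests an extended chain.

5. Examine each lane from top to bottom, since normal-sized enzyme will still be present. If plentiful His-tagged eEF1 warps the pattern, try removing it with nickel resin.

6. Choose the screening readout. If the wells without release factors go nearly dark, proceed with luminescence. If they stay bright and show shifted bands, call hits by the shift. If they stay bright with no shift, move to a direct peptide release assay and check for carryover by blotting one reaction's worth of each cell-derived component for both factors, against standards at 1/50 of their working dose.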